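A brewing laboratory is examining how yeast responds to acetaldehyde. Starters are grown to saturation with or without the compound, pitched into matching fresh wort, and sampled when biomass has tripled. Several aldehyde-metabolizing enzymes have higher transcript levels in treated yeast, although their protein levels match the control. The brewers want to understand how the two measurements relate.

Stable protein at harvest is inherited protein plus new synthesis. Let f be starting biomass over final biomass, here 1/3. Relative to steadily growing controls, the treated and control starters contain T and C, while new biomass contains r, the mRNA ratio, and 1. The protein ratio is therefore [fT + (1 − f)r] / [fC + (1 − f)].

A large C hides induction. Untreated starters make their own acetaldehyde and might induce these enzymes more than treated starters do, even with matched wort and no classic stationary-phase signature. Test this by measuring both starters separately and substituting their values.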